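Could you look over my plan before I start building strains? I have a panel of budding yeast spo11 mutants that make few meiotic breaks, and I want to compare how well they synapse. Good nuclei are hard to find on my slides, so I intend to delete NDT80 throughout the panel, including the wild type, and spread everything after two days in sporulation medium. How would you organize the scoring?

The synapsis you see reflects both Spo11 activity and time spent in prophase. Two days of arrest probably lets breaks accumulate, so some severe mutants can show synapsis almost universally while others remain poor. That can reshuffle your panel, and the wild type, having little to gain, won't alert you.

Skip the deletion. At one fixed temperature, find each strain's prophase peak with a time course. Stain those samples for Red1 and Zip1, and report what fraction of at least 100 Red1-positive nuclei have multiple Zip1 lines. When nuclei are sparse, search more slides.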